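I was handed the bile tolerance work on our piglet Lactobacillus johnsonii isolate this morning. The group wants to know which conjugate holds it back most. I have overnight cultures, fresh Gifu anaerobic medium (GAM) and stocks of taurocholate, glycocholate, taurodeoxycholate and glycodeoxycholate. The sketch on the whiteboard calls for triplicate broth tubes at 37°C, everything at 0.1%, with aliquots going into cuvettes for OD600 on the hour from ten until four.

I need these tubes to be liquid at four o'clock, and the glycodeoxycholate ones may not be. At 0.1% in GAM, that salt can gradually solidify a culture. I couldn't even say whether readings from a half-set tube were high or low, so I would have to throw them out. I'll use 0.05%, which should allow the whole run.

Must I halve taurodeoxycholate too? It has the same core, but it stays workable at 0.1%, as do both cholate conjugates. Those three can stand.

That leaves unequal doses, and the group wants a ranking. I'll therefore include all four at about 1 mM, which is close to 0.05% for glycodeoxycholate anyway.

There is little evidence on when or why the broth sets, so tomorrow I'll do a full-length practice run, tipping and pipetting sterile and inoculated tubes every hour. Anything that stiffens gets retested at a lower concentration.

For the analysis, I'll subtract blanks, divide treated OD600 by the same hour's bile-free value and multiply by 100. Showing actual killing will take plate counts.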